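Can more quencher make a quench slower? My reading on glutaraldehyde cross-linking suggests it can. Lysine hydrochloride forms its coloured product fastest at an intermediate dose and more slowly in large excess, probably because of the salt it brings along. Only time courses at several doses reveal this.

What I take from it is that a step's useful output can peak well short of its strongest setting.

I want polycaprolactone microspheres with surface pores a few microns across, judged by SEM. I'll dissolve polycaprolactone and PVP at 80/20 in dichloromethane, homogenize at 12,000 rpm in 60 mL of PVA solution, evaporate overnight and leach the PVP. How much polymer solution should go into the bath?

My instinct is to use very little, so that the water strips out the solvent at once and traps the PVP. But that is choosing an extreme without trying the middle, where competing effects often balance best. Spare bath capacity corresponds to surplus lysine, although no chemistry is shared. I could get tiny pores and wrongly abandon the polymer.

The quench can't tell me where to aim, but PLGA offers a lead. Its 80/20 blend with PVP gives micron-scale pores at 2–2.5% oil to water, somewhat above dichloromethane's 1–1.5% solubility. At 1% they are submicron, and from 3% they dwindle or vanish. Since polycaprolactone may behave differently, I'll inject 0.9, 1.2, 1.5 and 1.8 mL into separate baths and measure several spheres from each.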